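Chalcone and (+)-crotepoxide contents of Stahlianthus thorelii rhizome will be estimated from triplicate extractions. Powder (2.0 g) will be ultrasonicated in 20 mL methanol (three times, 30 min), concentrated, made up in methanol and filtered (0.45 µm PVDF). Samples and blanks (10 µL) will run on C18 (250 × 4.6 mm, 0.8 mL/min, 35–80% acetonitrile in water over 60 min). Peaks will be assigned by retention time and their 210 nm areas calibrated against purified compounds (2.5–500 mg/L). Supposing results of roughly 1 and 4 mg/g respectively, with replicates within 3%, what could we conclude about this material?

I'm calibrating with pure compounds and measuring a crude rhizome extract, so I'm relying on complete extraction and on each peak being mostly one substance. Both targets are moderately lipophilic and should dissolve well in methanol, and three rounds on powder should recover most of them.

My main question is whether something else contributes at 210 nm, where many compounds absorb. Methanol, sugars and other very polar constituents should elute near the front, and blanks will reveal solvent peaks or gradient drift. A co-eluting plant constituent would escape both the blanks and the replicate check. However, these are substantial components: 2 g yields about 2 and 8 mg, and both have strong aromatic chromophores. To change a rough estimate, an interferent would have to supply perhaps a quarter of the signal and remain unresolved on a long column with a shallow gradient. That is possible, but nothing here suggests it.

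I'd conclude that this sample contains about 1 mg/g of the chalcone and 4 mg/g of crotepoxide, or 0.1% and 0.4% of the powder, as methanol-extractable contents. The 3% describes repeatability, and the values apply to this batch. Comparing spectra across each peak would be an easy confirmation, while the (+) assignment rests on separate characterisation, since C18 cannot distinguish enantiomers.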